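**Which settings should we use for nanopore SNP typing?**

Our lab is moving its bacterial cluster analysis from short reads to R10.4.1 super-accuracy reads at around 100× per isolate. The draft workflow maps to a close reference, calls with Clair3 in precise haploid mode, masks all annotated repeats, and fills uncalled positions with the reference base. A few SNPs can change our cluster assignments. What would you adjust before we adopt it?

**Best answer:** The biggest change is to stop letting Clair3 alone nominate sites. With `--haploid_precise`, it throws out anything it judges heterozygous, including some well-supported SNPs. When only some carriers lose a SNP, your reference filling invents differences. When all lose it, real differences disappear. Letting every heterozygous call through is worse, because most of the additions are false.

Call your alignments with PACU or BCFtools too. Give each caller its own quality cutoff and start around 0.8 for allele frequency. Take the union of their sites across isolates and read the bases back from every alignment, using N unless both strands clearly agree. Where the callers conflict, rerun Clair3 without haploid mode and rescue only heterozygous calls confirmed by the other caller and the counts.

Also unmask repeats that map uniquely at ordinary depth, since long reads can resolve SNPs there.

The rescue lacks formal benchmarking, and mapping does not beat assembly in every species. Test both against your short-read results, and confirm marginal clusters with polished assemblies.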